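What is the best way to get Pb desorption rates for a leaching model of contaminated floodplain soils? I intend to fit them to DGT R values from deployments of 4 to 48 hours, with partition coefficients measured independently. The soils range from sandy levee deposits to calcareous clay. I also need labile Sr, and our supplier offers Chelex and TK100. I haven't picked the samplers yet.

People usually worry that rate and pool size will trade off in the fit, but your independent partition coefficients constrain that. Look instead at the model's boundary, where the sampler is treated purely as a drain. If the real device is also a source of something that promotes release, the fit will assign that effect to the soil.

TK100 is a source of protons, which probably mobilize sorbed Pb. Its R values can be three to ten times those from Chelex, with the greatest excess in poorly buffered soil. You would obtain desorption rates that are too fast, especially for the levees, or values of R above 1 that the model can't fit at all.

Run the whole Pb time series with Chelex, and fit only those data. Use it for the calcareous clay as well, because carbonate doesn't guarantee protection. For Sr, put TK100 samplers on separate portions of each soil at the same moisture and temperature, since Chelex reads Sr far too low. Keep the Pb from those eluates out of the fit, even where R looks plausible, and don't try to rescale it, as the excess varies from soil to soil.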